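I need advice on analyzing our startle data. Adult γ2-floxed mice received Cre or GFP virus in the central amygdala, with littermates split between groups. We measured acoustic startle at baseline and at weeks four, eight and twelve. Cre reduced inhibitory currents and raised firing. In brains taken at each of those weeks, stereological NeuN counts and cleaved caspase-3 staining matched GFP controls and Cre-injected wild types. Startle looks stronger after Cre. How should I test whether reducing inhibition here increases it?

Late results after adult γ2 deletion become ambiguous when the targeted neurons die, since apparent overactivity can then be a lesion. Your neuron counts are independent of the viral reporter, extend through the endpoint, and are normal, as is caspase staining. The cells survived, so proceed with the ordinary comparison.

1. Confirm injection placement and spread while blind to the startle results. Apply the same inclusion rule to both groups and report every exclusion.

2. Average trials within each mouse, session and sound intensity. The mouse is the experimental unit, and extra trials improve its estimate without increasing the sample size.

3. Check body weight and movement on trials without a sound, since both can affect the platform signal. Include weight as a covariate in a secondary analysis if the groups differ.

4. Choose one primary sound intensity on grounds other than the observed group difference. Fit a mixed model with virus, week, their interaction and baseline startle as fixed effects, and with mouse and litter as random effects. Keep the earlier sessions from any mice taken for scheduled histology. Log-transform the amplitudes if the residuals are strongly skewed.

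5. Report the Cre minus GFP difference at week twelve with its 95% confidence interval, and plot individual animals. Treat the other weeks and intensities as secondary, with a Holm correction.

6. Analyze the recordings with cells nested within mice, and present them beside the behavior. Put the neuron counts and caspase images in the same figure.

If the estimate supports an increase, conclude that removing γ2 from these adult neurons reduces their inhibition and enhances startle. Keep the claim to the region and period you studied. Your question concerns the amount of inhibition, and the deletion you already have addresses it, so there is no need for another mouse line or cohort.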